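Can an assay harm cells before it measures them? Colony counting can. Yeast mutants lacking the sugar trehalose die in the saline used to dilute them, probably from osmotic shock, and the culture appears less viable than it was. Whenever live cells pass through a supposedly neutral step, the harm done there may be recorded as their own trait.

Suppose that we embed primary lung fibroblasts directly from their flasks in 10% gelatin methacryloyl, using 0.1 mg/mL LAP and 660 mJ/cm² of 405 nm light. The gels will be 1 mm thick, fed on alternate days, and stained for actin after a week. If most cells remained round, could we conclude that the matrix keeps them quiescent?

Here the supposedly neutral step is crosslinking, and cell shape is the colony count. An actin image cannot reliably separate resting cells from injured ones, so damage would inflate apparent quiescence.

In pancreatic stellate cells, this mild dose of LAP and light can cause extensive death, probably through radicals. Loading them with antioxidant beforehand improves survival and allows networks to form. Lung fibroblasts may share the weakness, but that needs testing. Unlike saline, the radicals cannot simply be swapped out, because they set the gel. Before interpreting roundness:

1. Treat one flask with 5 mM N-acetylcysteine for two hours at 37 °C, leaving another untreated.
2. Wash both three times with PBS, then harvest, embed and cure identically.
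3. Compare shape and live/dead staining on day 7. Better survival and spreading after pretreatment would point to injury.
4. If cells die, compare LAP alone, light alone, both and neither without gel, to separate photochemical damage from matrix effects.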